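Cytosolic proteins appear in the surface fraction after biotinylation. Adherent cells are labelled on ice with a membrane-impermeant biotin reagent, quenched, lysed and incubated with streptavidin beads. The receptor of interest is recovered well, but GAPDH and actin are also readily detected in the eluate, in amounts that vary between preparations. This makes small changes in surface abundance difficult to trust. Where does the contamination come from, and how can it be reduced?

The likeliest source is damaged cells, which admit the reagent and let it label abundant cytosolic proteins. A few percent of leaky cells is enough, and would explain the variability. Next comes nonspecific binding to the beads, followed by incomplete quenching that allows labelling during lysis. Actin can also accompany genuine surface proteins.

To distinguish these, process a dish without biotin alongside a labelled one. GAPDH in both eluates indicates sticking, whereas GAPDH only after labelling points to leaky cells or poor quenching. Trypan blue on a spare labelled dish will reveal leakiness.

To limit damage, use healthy monolayers at 80 to 90% confluence, rinse away dead cells, and use ice-cold PBS with 0.1 mM calcium and 1 mM magnesium. Pipette against the wall, never let the cells dry, and coat with poly-D-lysine if they lift. Label with freshly dissolved reagent at 0.25 to 0.5 mg/mL for 15 to 30 minutes, then quench with 100 mM glycine three times for five minutes each.

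For sticking, lyse in RIPA, clear at 16,000 g for 15 minutes, and preclear with plain agarose. Bind equal amounts of protein for one to two hours, then wash twice with RIPA, once each with 1 M salt, 0.1 M sodium carbonate and 2 M urea, and again with RIPA. These washes also strip associated actin. Move the beads to a fresh tube before eluting, since protein clings to the plastic. With sulfo-NHS-SS-biotin, eluting in 50 mM DTT without boiling leaves more background behind.

Quantify the receptor against its input within the linear range, check that the beads are not saturated, and set a GAPDH cutoff for rejecting preparations in advance. Leaky cells expose intracellular receptor too, so normalising to eluted GAPDH will not correct the problem. If small differences remain uncertain, use flow cytometry with an antibody to an extracellular epitope and a viability dye to exclude damaged cells.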